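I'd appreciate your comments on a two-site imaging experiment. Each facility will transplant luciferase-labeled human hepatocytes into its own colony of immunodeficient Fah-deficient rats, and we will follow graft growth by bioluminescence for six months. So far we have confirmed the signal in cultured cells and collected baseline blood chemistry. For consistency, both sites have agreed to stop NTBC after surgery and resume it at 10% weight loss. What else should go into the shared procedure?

Replace the weight rule with a dated water calendar, or you may have few animals left to image. Withdrawal kills these rats in around a week and a half, and weight is a poor guide to the damage. Simply lowering the dose only delays death.

First, calibrate each colony in small untransplanted groups, because the margins are narrow and the evidence sparse. Find a concentration that causes substantial injury while prolonging survival, starting at 0.2 mg/L. Then choose the longest phase tolerated repeatedly, judged by survival, transaminases and fibrosis. Expect about seven days; at nine, you could lose half.

Unless calibration indicates otherwise, maintain rats on 5 mg/L and give intraperitoneal retrorsine, 30 mg/kg, on day −14. On day −7, start the repeating **eleven-day cycle of seven days at 0.2 mg/L and four at 5 mg/L**. Deliver 2.5 million cells intraportally on day 0.

Both sites should intervene early for weight loss or clinical signs. Neither may prolong injury because a rat seems healthy or an imaging session is delayed. Verify the light signal against human albumin and final histology.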